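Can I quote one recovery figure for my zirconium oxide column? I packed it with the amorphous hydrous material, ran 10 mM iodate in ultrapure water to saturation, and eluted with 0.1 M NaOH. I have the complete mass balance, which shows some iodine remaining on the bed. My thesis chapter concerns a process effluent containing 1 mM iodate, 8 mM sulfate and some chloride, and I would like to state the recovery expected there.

Your figure will probably be too low for that effluent. The unstrippable share changes with the loading solution. Strong, pure iodate produces it, whereas a feed like yours usually binds several times less and gives nearly all of it back. Sulfate may block the irreversible sites, although its role has not been separated from that of concentration.

Repack with fresh oxide and match the effluent's iodate, competing ions and pH. Include the sulfate, because chloride and nitrate are too weak to substitute. Load until the outlet concentration C settles at the feed value C₀. Add up (C₀ − C)ΔV over all fraction volumes ΔV, counting overshoot as negative, to get the amount bound.

Give the bed a short rinse and exhaustively elute with 0.1 M NaOH. Quote eluted over bound, checking any missing iodine on the solid. Rinse, recondition with 0.1 M HCl until the outlet reaches the inlet pH, and repeat a few times. Show cycle one separately, since new material can release less.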